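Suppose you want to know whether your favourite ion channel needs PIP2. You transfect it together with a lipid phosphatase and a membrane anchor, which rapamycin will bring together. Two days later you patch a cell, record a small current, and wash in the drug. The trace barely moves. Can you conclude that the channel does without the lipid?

You can't yet, because that enzyme has been working since the cell made it. Pseudojanin with its anchor can almost erase a sensitive current like KCNQ1/KCNE1 before any drug arrives. So patch parallel cells carrying dead enzyme plus anchor. Choose both groups by fluorescence, however small their currents, and measure current per picofarad without rapamycin. One minus the active mean over the dead mean gives the fraction already lost. Report that first, because rapamycin only tests what remains. Experience varies between laboratories, so make this comparison in your own cells.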